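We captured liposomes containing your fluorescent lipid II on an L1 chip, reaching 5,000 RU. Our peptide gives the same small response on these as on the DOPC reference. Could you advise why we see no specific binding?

The likeliest cause is that the fluorescent label interferes with binding, although these data alone cannot establish that. Fluorescent lipid II usually carries its dye on the stem peptide lysine, which can obstruct peptides that recognise that region. SPR needs no label, so we suggest comparing unlabelled lipid II, labelled lipid II and plain DOPC at similar capture levels. Your 5,000 RU is a reasonable loading.

Inject your peptide over all three, followed by about 1 µM nisin as a positive control, since it binds the pyrophosphate and tolerates the lysine label. If your peptide binds only the unlabelled surface, the dye is responsible and you can simply continue with unlabelled material.

If nisin also shows no preference over DOPC, there is probably too little accessible lipid II, because the capture level mostly reports DOPC. Prepare fresh 100 nm liposomes with 1 to 2 mol% lipid II, mixed in solvent before drying, and check the stock by TLC. Keep detergent, including Tween or P20, out of the running buffer. At 1 mol%, with half facing outwards, a 3 kDa peptide binding one to one would give only about 90 RU at saturation, and at 0.1 mol% about 9 RU, which is easily missed.

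If nisin binds but your peptide binds neither version, look at its requirements. Some peptides need calcium, so omit EDTA and try 1 to 2 mM calcium chloride in HEPES. Others need anionic lipid, so try 10 to 20% DOPG in both sample and reference. Run roughly 0.05 to 10 µM peptide with injections of three to five minutes, using low-binding tubes to limit losses. Capture fresh liposomes each cycle, as these peptides often dissociate poorly.

If your peptide is antibacterial, a useful check without the instrument is to premix it with a two- to fivefold molar excess of each lipid II and spot it on a sensitive strain. Loss of inhibition indicates binding. If that works but SPR remains flat, ITC with unlabelled lipid II liposomes is a good alternative.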